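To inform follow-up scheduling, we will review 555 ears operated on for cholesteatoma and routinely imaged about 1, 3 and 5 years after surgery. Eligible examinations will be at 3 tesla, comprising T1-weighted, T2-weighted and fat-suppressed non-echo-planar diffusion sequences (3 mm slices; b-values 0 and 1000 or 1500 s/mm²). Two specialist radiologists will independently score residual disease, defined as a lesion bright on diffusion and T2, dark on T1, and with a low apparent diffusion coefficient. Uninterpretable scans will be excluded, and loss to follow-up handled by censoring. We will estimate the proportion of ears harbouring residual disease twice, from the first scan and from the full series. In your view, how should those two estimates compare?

The full series should give a clearly higher estimate than the first scan, and it will be closer to the true proportion of ears harbouring residual disease. The gap is likely to be substantial, although its size cannot be predicted from the design.

The reason is the detection limit. Diffusion imaging shows accumulated keratin, whereas residual disease may begin as a tiny fragment of epithelium containing almost none. Non-echo-planar sequences reduce distortion at the skull base, but with 3 mm slices, pearls smaller than roughly 2–3 mm are averaged with surrounding tissue and often missed. Growth varies widely, but a remnant enlarging by, say, 1 mm a year could be invisible at one year and evident at three or five. Neither 3 tesla imaging nor two expert readers can reveal keratin that has yet to accumulate, and requiring agreement across several sequences favours specificity over detection of the smallest lesions.

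Because residual tissue is present from the day of surgery, ears in which it appears later were false negatives on the first scan. Some late lesions may instead be recurrences from new retraction pockets, which look the same on MRI, so otoscopic and operative findings should be used to separate them. Removing those cases should narrow the gap without closing it.

Censoring appropriately accounts for unequal follow-up, provided that ears lost have a similar risk to those retained. Even the five-year estimate may miss a few very slowly growing remnants.

I would report the first figure as disease detectable at one year, and the second as cumulative detection by five years, with confidence intervals and numbers at risk. For scheduling, the most useful result is the proportion of initially negative ears that turn positive at each later scan. A negative one-year scan alone should not justify discharge.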